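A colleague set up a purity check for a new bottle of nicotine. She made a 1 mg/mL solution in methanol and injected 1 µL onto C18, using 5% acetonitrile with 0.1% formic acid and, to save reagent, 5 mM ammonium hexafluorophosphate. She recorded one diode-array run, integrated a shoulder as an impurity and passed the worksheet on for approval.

Repeat the analysis with 20 mM hexafluorophosphate in the aqueous component and the nicotine dissolved in mobile phase. The purity figure should wait until then.

This anion is what holds protonated nicotine on the column. When it is scarce, a single microliter of methanol can deform the peak, and differently each time. Her injection looked safe by ordinary volume rules, but the effect can occur below a thousandth of the void volume. One trace cannot distinguish it from contamination. If she has to keep both the methanol and the low salt, she should drop to 0.5 µL.

She should then superimpose about six runs at her final solvent, volume and highest concentration, looking at shoulders, width and tailing as well as area. Evidence for these settings is narrow, so that check matters. Any remaining extra peak needs its UV spectrum compared with the main peak's. A match would mean it could be nicotine itself, though it would not prove identity.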